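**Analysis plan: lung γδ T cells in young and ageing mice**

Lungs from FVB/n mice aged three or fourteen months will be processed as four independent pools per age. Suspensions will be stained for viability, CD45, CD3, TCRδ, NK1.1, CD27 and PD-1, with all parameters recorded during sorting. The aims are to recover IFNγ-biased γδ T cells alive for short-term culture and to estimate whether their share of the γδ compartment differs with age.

The target population will be defined as CD27⁺ events among live, single CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, thresholded against a fluorescence-minus-one control. NK1.1 positivity will not be required. Although it tracks IFNγ bias in C57BL/6J, in FVB/n it preferentially labels CD27⁻, IL-17-biased cells, notably the dominant lung Vγ6⁺ subset. An NK1.1-based age comparison would therefore probably follow the wrong cells.

Because this strain difference is not extensively documented, a pilot at each age will plot NK1.1 against CD27 and measure IFNγ and IL-17A in both CD27 fractions after stimulation.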